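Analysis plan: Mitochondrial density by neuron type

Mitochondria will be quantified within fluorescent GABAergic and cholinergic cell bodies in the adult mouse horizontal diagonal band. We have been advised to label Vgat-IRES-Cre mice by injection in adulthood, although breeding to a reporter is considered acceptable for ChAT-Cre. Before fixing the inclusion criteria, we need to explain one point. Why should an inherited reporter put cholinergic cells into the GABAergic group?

The likely reason is transient developmental Cre activity, which leaves permanent labeling, although reporter leak or sporadic recombination is possible. Whatever the cause, Vgat-IRES-Cre crosses can mark most cholinergic neurons here, on evidence from a single reporter, ZsGreen. Adult virus marks very few. ChAT-Cre crosses usually have specificity comparable to virus.

Given variation among laboratories, we will stain our sections for ChAT. The GABAergic analysis will use only adult-injected mice, omitting the few ChAT-positive cells expected. The cholinergic analysis will accept either method where roughly 90% or more of labeled cells are ChAT-positive.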